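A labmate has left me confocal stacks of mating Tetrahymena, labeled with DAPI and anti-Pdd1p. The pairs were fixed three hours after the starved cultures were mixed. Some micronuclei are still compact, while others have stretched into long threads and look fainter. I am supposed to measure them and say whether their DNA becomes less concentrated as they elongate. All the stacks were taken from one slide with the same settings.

First I need to settle whether DAPI suits these structures. It is misleading in the Pdd1p heterochromatin bodies of developing macronuclei, around 12–14 hours after mixing. Those look faint even though anti-DNA antibody staining and in situ hybridization suggest that DNA accumulates there.

These pairs were fixed at three hours. Their micronuclei are in meiotic prophase, and no new macronuclei exist yet, so those bodies cannot be in my measurements. Having a Pdd1p channel doesn't change that. I'll go ahead with DAPI.

I'll exclude saturated images, outline each micronucleus through the stack, and keep the parental macronucleus out of the mask. After subtracting local background, I'll record mean intensity, volume and summed intensity. The mean addresses concentration, while the sum helps distinguish spreading from a difference in total DNA. Very thin threads need care, because optical blur lowers their apparent brightness.

If elongated nuclei have larger volumes and lower means with similar totals, I'll conclude that their DNA has spread out. The images I already have are enough for that comparison.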